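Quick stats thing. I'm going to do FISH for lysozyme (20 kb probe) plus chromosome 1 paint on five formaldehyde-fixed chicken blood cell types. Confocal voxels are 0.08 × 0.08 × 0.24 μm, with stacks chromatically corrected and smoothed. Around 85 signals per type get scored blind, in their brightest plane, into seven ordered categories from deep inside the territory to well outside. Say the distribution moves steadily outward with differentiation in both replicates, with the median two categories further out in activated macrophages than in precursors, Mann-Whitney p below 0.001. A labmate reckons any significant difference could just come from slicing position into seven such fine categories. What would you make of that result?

Let's draw two identical distributions of position and cut both into seven bins. We get the same expected proportions in each, wherever we put the cuts. Mann-Whitney uses only the ordering, so with the usual correction for ties, extra categories don't raise the false-positive rate. If the bins are finer than we can reliably judge, blind scoring scatters signals into neighbouring categories, which generally blurs a difference.

What we would need is an error that depends on cell type. Scoring in one plane could supply a little, since axial resolution is poorer and nuclear shape changes with differentiation, so a signal near the top of a territory may be misplaced. But that mostly affects borderline calls. Here it would have to move the median two whole categories and also put the intermediate cell types in order, twice. With chromatically corrected stacks and the same scoring rules throughout, that is unlikely.

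So we should take this as a real outward shift of the lysozyme locus relative to the painted chromosome 1 territory during differentiation, though it doesn't show that transcription causes the movement. We can show your labmate the same data collapsed into inside, edge and outside, but the seven-category test stands.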